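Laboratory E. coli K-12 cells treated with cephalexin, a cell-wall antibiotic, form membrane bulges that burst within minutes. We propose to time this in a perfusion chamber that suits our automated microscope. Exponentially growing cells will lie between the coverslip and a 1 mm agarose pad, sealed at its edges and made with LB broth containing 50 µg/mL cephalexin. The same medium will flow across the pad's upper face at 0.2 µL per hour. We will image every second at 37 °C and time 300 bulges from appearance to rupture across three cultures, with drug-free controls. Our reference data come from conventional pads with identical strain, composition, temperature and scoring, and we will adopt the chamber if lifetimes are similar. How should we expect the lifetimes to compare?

A bulge is membrane pushed through a hole in the cell wall, so its lifetime could change if the chamber altered the forces on it, the surrounding osmolarity or the cell's physiology.

Flow is the obvious suspect, since a bare bulge is fragile. But your medium passes over the top of the pad, and the cells sit beneath a millimetre of gel that strongly resists bulk flow. Even if the entire 0.2 µL per hour passed through an area of just one square millimetre, it would move at only about 0.06 µm per second. In a watery liquid, that gives stresses around a micron-sized cell of less than a thousandth of a pascal, against turgor of tens of kilopascals or more. The cells also remain confined between agarose and glass, as in your reference.

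Dissolved substances can cross the pad, with small molecules taking some tens of minutes. However, the pad and the feed contain the same LB and cephalexin, so there is no starting gradient to dilute the drug or impose an osmotic shock. Could the flow remove something released by lysing cells? A square centimetre of pad holds about 100 µL, so you would exchange only about 0.2% of that volume per hour, leaving the local chemistry essentially unchanged.

So slow a feed would not offset much evaporation or supply much oxygen, either. Yet the sealed edges and liquid above limit drying, and the pad carries its own dissolved oxygen and nutrients, a large reserve for cells sparse enough to score individually. Conventional pads rely on much the same reserve. As for timing, one-second frames readily resolve events lasting minutes, and your scoring is identical.

You should expect lifetimes similar to those on conventional pads, within ordinary variation between cultures. I am fairly confident of that, because the cells experience practically the same surroundings in both arrangements, and I would run the comparison as you have proposed it.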